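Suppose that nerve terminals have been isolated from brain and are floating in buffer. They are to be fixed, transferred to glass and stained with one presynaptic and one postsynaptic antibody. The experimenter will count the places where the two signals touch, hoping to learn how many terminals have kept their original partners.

Observed pairs include original partners and strangers joined in the tube, so preparation must minimize joining. Formaldehyde promotes it, even when used briefly, cold and with a quench. Hence substitute 2–2.5 mM EGS, an amine crosslinker, for 10 minutes, and stop it permanently with glycine. Pelleting and delays also join particles, so limit both. Since synaptosomes are negative, positively charged glass captures them without spinning or surface crosslinking. Aggregates formed before fixation can still remain, so check for objects bearing both VGLUT1 and VGAT, normally separate markers, before believing the count.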